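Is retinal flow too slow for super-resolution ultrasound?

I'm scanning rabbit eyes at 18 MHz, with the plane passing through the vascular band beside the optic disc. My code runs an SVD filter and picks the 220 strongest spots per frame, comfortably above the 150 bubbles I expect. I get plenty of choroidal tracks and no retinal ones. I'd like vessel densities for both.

Before suspecting slow flow, delete the 220-spot rule and run the identical analysis again. Your strongest spots include junk, which can probably displace every dim retinal bubble even with that headroom. If vessel shapes now rise above the speckle in the vitreous, the rule was hiding them.

You will also get many spurious points, so densities need another pass. Clean the images before localization by correcting motion, rejecting clutter and subtracting one standard deviation of vitreous intensity. Aim for an almost empty vitreous and believable counts without forcing them.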